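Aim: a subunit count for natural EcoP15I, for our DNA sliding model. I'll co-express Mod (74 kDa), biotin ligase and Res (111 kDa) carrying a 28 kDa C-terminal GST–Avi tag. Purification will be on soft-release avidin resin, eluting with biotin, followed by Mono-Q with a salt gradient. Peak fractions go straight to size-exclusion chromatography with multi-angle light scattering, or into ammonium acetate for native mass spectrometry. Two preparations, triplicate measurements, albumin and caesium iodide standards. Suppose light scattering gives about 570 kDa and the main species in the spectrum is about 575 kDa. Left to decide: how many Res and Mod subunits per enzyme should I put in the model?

I'll start with the arithmetic. Tagged Res is 139 kDa, so Res1Mod2 would be 287 kDa, Res2Mod2 426 kDa and Res2Mod4 574 kDa. The last fits both measurements. Res3Mod2, at 565 kDa, is nearby, but a well-resolved native spectrum should distinguish it. So the measured particle is most likely Res2Mod4, which is exactly twice Res1Mod2.

Now I ask what each step does besides its intended job. Avidin could bridge biotinylated proteins if it were tetrameric, but soft-release resin uses immobilised monomers, elution is with excess biotin, and a leached tetramer would add roughly 65 kDa that I don't need to explain. Biotin and the Avi peptide add little mass, and retained ligase is not needed for the fit either. Mono-Q salt might strip subunits but is unlikely to double a complex. Ammonium acetate and electrospray can produce nonspecific dimers, but light scattering finds the same mass in solution.

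That leaves GST, which is itself a stable dimer. Every Res carries one, and nothing in the procedure removes it. To leave the count alone, GST would have to stay mostly unpaired, which is very unlikely at these concentrations. If each enzyme has one Res, its GST must find a partner on another enzyme, joining two 287 kDa complexes into 574 kDa. The tag need not disturb the Res–Mod interface at all. Had the enzyme been Res2Mod2, I would expect 426 kDa with internally paired tags, or a multiple of that. Both methods and both preparations would agree because they all examine the same tagged construct.

I would put one Res and two Mod subunits in the model, 259 kDa for the natural enzyme, and read the 575 kDa species as two enzymes joined through GST. Since these data alone cannot exclude a natural dimer, I would confirm with untagged enzyme, a cleaved tag or an Avi-only construct, expecting about 260 kDa.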